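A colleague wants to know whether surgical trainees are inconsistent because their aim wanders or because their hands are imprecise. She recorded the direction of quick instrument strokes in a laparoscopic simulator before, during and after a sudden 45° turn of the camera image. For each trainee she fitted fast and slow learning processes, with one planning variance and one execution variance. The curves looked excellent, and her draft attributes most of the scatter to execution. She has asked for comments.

Refit with fast planning noise that scales with the fast state before blaming the trainees' hands. Give the slow state a noise variance of s² and the fast state s² + κ²x_f², leaving execution variance at σ². Maximize each trainee's Kalman-filter likelihood, replacing x_f² with its squared predicted mean plus its predicted variance.

Movements usually become more variable early in adaptation. A model with fixed variances tends to charge that excess to execution and can understate fast planning variance severalfold, all while producing excellent mean curves.

The revision should also test two rivals with κ = 0: the existing model, and one with execution variance σ² + λ²(previous error)². Report AIC, but expect the residuals to be more telling. Subtract each trainee's noise-free model trajectory, calculate variance and lag-one autocovariance in sliding windows of about 21 strokes, and average across trainees. Treat simulations from all three models identically. Planning noise carries over and lifts autocovariance after the camera turns, while execution noise prompts reversals and depresses it. This check matters because support for scaling is modest and comes from ordinary reaching tasks.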